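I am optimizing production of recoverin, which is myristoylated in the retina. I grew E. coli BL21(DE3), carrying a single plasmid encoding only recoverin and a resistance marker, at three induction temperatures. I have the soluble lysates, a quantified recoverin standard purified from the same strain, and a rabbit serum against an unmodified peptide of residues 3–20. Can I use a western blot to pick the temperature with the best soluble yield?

Yes, an ordinary quantitative western will do. Serum against an unmodified N-terminal peptide can badly underdetect a protein when myristate is attached next to the epitope. That requires the protein to have been myristoylated, however. E. coli has no N-myristoyltransferase of its own, and your plasmid supplies none. Your samples and standard are therefore all unmyristoylated and should be recognized alike.

Load a twofold dilution series of the standard on the same gel as two or three dilutions of each soluble lysate. Keep track of the culture volume that each lane represents. After transfer, stain the membrane for total protein to check that transfer was even, then probe with your serum and image without saturation.

Subtract local background and fit the linear portion of the standard curve. Read off the lysate bands that fall within it, correct for dilution, and express each result as milligrams of soluble recoverin per liter of culture. Repeat with independent cultures and choose the temperature that consistently gives the most.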